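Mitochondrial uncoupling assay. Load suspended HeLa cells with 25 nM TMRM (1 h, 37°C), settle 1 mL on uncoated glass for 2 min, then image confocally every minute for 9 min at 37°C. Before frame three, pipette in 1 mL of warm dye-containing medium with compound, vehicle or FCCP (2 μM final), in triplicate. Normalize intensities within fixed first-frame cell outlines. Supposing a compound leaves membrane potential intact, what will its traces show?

At 25 nM, TMRM normally works in non-quenching mode, so a polarized cell should stay about equally bright. The added medium is warm and contains dye, so at a matched concentration it should barely disturb the equilibrium. Nine or ten modest exposures should also cause little bleaching.

A false finding of uncoupling would more likely come from the fixed outlines, which report a cell's brightness only while it stays in place. Two minutes on uncoated glass lets some HeLa cells reach the bottom, but firm attachment takes tens of minutes or longer. Adding 1 mL to 1 mL then stirs the whole chamber. A rounded cell is roughly 15–20 μm across, so a shift of 5–10 μm removes a substantial part of its signal from the outline, and a slight lift takes its mitochondria out of the confocal section. Movement of at least that size is likely here.

The controls could miss this. FCCP is expected to lower the signal, so displaced cells make it look successful. Vehicle wells will often drop too, which would reveal the problem, but if those additions happen to be gentler, their flat traces say nothing about movement in the compound wells. Normalization cannot recover a cell that has left its outline.

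An inactive compound will therefore most likely give two frames near baseline, followed by an abrupt, variable fall at frame three, with many outlines approaching background and some fluctuating as other cells drift through. This will mimic depolarization despite an intact potential. The raw images should show bright cells in new positions, whereas true uncoupling dims the cells themselves. The remedy is to immobilize the cells on poly-lysine or Cell-Tak, or let them attach beforehand, then add liquid gently and track cells in every frame using transmitted light or a potential-independent label.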